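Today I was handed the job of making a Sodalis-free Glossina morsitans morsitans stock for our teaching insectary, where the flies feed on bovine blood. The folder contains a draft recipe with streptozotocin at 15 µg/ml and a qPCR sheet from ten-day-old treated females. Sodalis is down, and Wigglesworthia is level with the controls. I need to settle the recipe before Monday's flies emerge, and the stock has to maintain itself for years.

I cannot infer fertility from that Wigglesworthia result. At 2.5–20 µg/ml, the symbiont persists while the ovaries waste away, leaving me one larva per female at best. Feeding 0.5 µg/ml in every meal from emergence should keep mothers productive and clear their young. That dose rests on one colony fed horse blood, so I will try 0.25, 0.5 and 1 µg/ml alongside untreated flies. I will save every pupa, count larvae per surviving female through at least two cycles, and take the lowest dose that sustains deposition and gives offspring negative by qPCR and culture.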